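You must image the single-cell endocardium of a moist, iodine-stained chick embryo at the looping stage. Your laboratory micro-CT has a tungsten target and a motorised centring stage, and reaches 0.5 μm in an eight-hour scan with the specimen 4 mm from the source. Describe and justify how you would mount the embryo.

The resolution is obtained by keeping a soft object near working equipment for hours. Anything so placed may take up heat throughout the measurement, and if it deforms, early and late views describe different shapes. Neither settling time nor software alignment can reconcile them.

The endocardium has little thickness to spare. It may appear faint, blurred or collapsed, probably through radiant heating, so the mount should provide shielding as well as support.

I would embed the embryo in just-melted cocoa butter in a plastic straw about 4 mm wide. Once set, this supports the tissue and prevents drying, and although crystalline it images as a smooth background. I would then cover the specimen's position with a few snug layers of reflective Mylar, which reflects heat but passes X-rays, securing them beyond the field of view. After checking rotation clearance and equilibrating, I would compare same-angle projections several minutes apart, and add layers or distance if movement continued.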